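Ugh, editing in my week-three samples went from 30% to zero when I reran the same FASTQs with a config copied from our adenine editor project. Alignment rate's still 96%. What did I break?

Most likely the config is still counting A-to-G conversions. Assuming these are cytosine editor samples, that would give you zero editing while the reads align perfectly well.

Diff the two configs, or recover the original settings from the first run's log, and check these in order:

1. The conversion should be C to T. In CRISPResso2, set --conversion_nuc_from to C and --conversion_nuc_to to T, with --base_editor_output on. If the protospacer is on the opposite strand from your reference, the edit appears as G to A.
2. The quantification window may miss your edited base. For a 20-base spacer, a window center of -10 and size of 10 cover the whole protospacer.
3. The guide or target position may belong to the adenine project. Your alignment rate suggests the amplicon is right, but a different guide within it would shift the window.

To tell these apart, open the full nucleotide frequency table for one sample. If the target C still shows about 30% T, only the scoring is wrong. If it doesn't, check whether an inherited second reference or expected allele is collecting the edited reads separately.

Rerun that sample into a fresh output folder to avoid cached results, and confirm you get 30% before processing the rest.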